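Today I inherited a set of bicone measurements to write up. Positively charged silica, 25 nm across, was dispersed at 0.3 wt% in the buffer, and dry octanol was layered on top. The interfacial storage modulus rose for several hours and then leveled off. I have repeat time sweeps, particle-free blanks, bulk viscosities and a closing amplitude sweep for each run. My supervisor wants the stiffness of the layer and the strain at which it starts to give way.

Silica and octanol make me pause over whether this could be sediment. That problem arises when dense particles start in the upper oil. Water dissolving into the octanol appears to destabilize them, and the aggregates land on the interface, raising the modulus even if nothing adsorbs. Presaturating the oil may then make it worse.

These particles, however, are in the buffer, underneath the interface. Any aggregates will sink toward the bottom of the cup, away from the bicone's edge. I have no reason to test settling against the oil's water content or to discard the later readings.

I will do the ordinary analysis. First I will correct for drag from both liquids using their viscosities and confirm that the signal is well above the blanks. Then I will check that the time sweep strain lies in the linear range, average the plateau of each run, and report the mean and spread across repeats. From the amplitude sweeps I will take the strain at which the storage modulus falls 5% below its linear value, stating that criterion. Both numbers can go in as properties of the interfacial layer.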